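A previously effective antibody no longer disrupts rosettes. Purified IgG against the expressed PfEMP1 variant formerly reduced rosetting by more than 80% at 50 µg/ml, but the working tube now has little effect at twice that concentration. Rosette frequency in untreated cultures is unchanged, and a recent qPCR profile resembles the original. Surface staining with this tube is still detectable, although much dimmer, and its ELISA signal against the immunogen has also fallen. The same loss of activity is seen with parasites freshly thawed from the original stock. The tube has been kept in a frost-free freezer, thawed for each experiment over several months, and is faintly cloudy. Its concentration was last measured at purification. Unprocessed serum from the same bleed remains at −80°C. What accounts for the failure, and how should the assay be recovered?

The working IgG has most likely denatured and aggregated through repeated thawing and the temperature cycling of the frost-free freezer. Cloudiness and weaker ELISA and surface signals all indicate less active antibody, while the failure with freshly thawed parasites argues strongly against switching. Microbial contamination could contribute, but the remedy is the same: retire the tube and purify fresh IgG from the −80°C serum.

Thaw the serum once, clarify it and aliquot what is not needed. For rabbit serum, 1 to 2 ml on protein A or G should yield roughly 5 to 20 mg. Elute with 0.1 M glycine at pH 2.7 directly into one tenth volume of 1 M Tris at pH 9. Exchange into azide-free PBS, sterile filter and measure A280, taking 1.4 as 1 mg/ml.

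Titrate from about 6 to 200 µg/ml on original-stock parasites alongside nonimmune IgG, expecting over 80% disruption near 50 µg/ml. For confirmation, spin the old tube, remeasure the supernatant and compare both preparations by ELISA at matched concentrations. If the new IgG also fails, test heat-inactivated, erythrocyte-absorbed serum. Active serum implicates the purification, whereas inactive serum with a good ELISA titre points to assay components such as the red cells or human serum batch.

Store single-use aliquots at 1 mg/ml or above at −80°C, and keep any thawed aliquot at 4°C for up to a week or two.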